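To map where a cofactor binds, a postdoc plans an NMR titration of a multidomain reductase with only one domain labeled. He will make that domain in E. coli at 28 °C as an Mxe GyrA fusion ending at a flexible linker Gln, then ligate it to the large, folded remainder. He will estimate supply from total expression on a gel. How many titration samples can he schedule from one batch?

He cannot count samples from total expression, because two losses intervene. Fusions ending in Gln, Lys or Arg often lose about half to cleavage during growth. Ligation then takes another share. On limited evidence, Gly ligates about four times better than Gln, yet large, folded pieces still reach only 30–40%.

Gly also gives good fragment yields, whatever its standing in cleavage tables, so it belongs in the plan. It may not stop early cleavage, which could depend on the surrounding sequence. This experience comes from flexible junctions in one protein, and results are inconsistent across labs, so he should measure his own.

He should prepare unlabeled fusions at several sites, with both Gln and Gly at the original position. After 6 hours at 25 °C, he should check intact fusion by gel, purify without thiols, release with MESNA, and ligate at matched concentrations. Each product then needs a reductase assay.

He should adopt the junction giving the most active product per liter, multiply that yield by the batch volume, and divide by the protein needed per sample to set his schedule.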